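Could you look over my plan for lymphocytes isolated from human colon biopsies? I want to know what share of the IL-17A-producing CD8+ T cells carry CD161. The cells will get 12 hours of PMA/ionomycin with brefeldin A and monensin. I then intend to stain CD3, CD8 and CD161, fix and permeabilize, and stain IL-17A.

Move anti-CD161 into the intracellular mix. PMA/ionomycin lowers surface CD161, apparently through internalization, so your plan would score some positive cells as negative.

Stain viability, CD3 and CD8, fix and permeabilize with a Foxp3 buffer set, and block Fc receptors. Add CD161 clone DX12 with anti-IL-17A in permeabilization buffer for 30 minutes at 4°C, then wash twice. Report combined surface and intracellular CD161.

Evidence is limited and recovery may be partial, so try both orders on stimulated and unstimulated biopsy cells. Later staining should bring the stimulated frequency nearer the unstimulated one.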